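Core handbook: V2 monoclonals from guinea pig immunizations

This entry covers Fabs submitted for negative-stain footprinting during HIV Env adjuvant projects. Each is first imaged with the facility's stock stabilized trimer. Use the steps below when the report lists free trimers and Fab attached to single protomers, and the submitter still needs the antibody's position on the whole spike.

1. Withhold a verdict of trimer destruction, because the Fab may require assembled, occluded-open Env.
2. Request neutralization data, because improvement without N156 points to that preference.
3. If it improves, prepare stabilized N156Q trimer retaining N160, because a looser apex can reveal intact complexes.
4. Verify PGT145 binding before affinity purification, because some N156 mutants bind weakly.
5. Confirm intact trimers by EM before adding Fab, because non-native particles may increase.
6. Image both mutant and parent with Fab, because the supporting evidence is limited to a few macaque antibodies.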